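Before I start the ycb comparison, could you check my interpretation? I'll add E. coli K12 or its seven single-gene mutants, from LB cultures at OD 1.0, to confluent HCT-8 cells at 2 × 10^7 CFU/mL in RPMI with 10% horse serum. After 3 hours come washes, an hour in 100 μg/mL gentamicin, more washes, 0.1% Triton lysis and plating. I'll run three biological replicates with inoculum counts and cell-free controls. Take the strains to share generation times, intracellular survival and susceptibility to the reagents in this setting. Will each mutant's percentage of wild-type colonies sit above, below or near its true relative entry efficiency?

Your colony count reflects how many bacteria were available, what fraction entered, and how many of those survived to plating. Slower growth of a mutant could matter considerably over three hours, since losing just one doubling would roughly halve its final numbers. With shared generation times, though, that expansion cancels in the ratio to wild type, and your inoculum counts correct for differences in viable cells at the same OD. Shared intracellular survival and reagent susceptibility likewise cancel losses to serum, gentamicin and Triton.

The other thing I'd consider is the background floor. K12 invades weakly, so a few extracellular survivors could pull a very defective mutant's percentage upward. They would need to be a sizeable share of that mutant's colonies, however, and an hour in 100 μg/mL gentamicin with washes on both sides should leave very few. Your cell-free controls will reveal inadequate killing, even if they don't perfectly mimic shelter on a monolayer. I'd only be cautious about exact values for mutants close to that floor.

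Each mutant's inoculum-normalised percentage of wild-type colonies should therefore sit near its true relative entry efficiency, with no systematic shift above or below. A mutant that enters half as well should give about 50%. That figure describes overall entry, including attachment, so you would need a parallel count of cell-associated bacteria without gentamicin only if you wanted to separate poorer adhesion from poorer internalisation.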